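# Dry and regrow co-cultures to detect syringacin M competition

In filter-disc co-cultures of *Pseudomonas syringae*, a strain producing the bacteriocin syringacin M suppresses a sensitive strain after drying and regrowth. Undried cultures show no such effect. Mitomycin C or UV-B can also fail to reveal it, even though mitomycin C raises the bacteriocin's transcript levels. Relying on ordinary co-culture or SOS induction can therefore make you miss real competition, so include drying and regrowth.

1. Mix the sensitive strain 1:1 with the producer and, separately, with the producer's bacteriocin deletion mutant, at OD600 0.01.
2. Spot 5 µL onto 6 mm filter discs on King's B plates overlaid with 0.5% agar containing 1 mM CaCl₂. Grow for 16 hours at 28°C. Calcium enhances the purified protein's activity, but its benefit on discs isn't established.
3. Dry the discs off the agar for 4 hours at room temperature and 32.5% relative humidity, in a sealed container holding saturated MgCl₂. Expect producer counts to fall about 100-fold. Keep undried controls of both mixtures.
4. Move all discs to fresh overlaid plates and grow until 48 hours after spotting.
5. Count both strains selectively, confirming that producer and mutant rebound similarly. Drying itself kills bacteria, so compare sensitive counts between the two mixtures within each treatment. Expect reduced growth rather than elimination.

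Drying releases plasmid-expressed, tagged syringacin M, probably from dying cells. Poor release is therefore the likely obstacle in ordinary assays, although it isn't established that SOS-induced cells retain the protein. Drying and regrowth might instead mainly concentrate the bacteriocin or make the target more vulnerable. Treating both strains together works either way.

The effect is known for pv. tomato DC3000 mixed 1:1 with pv. lachrymans-8, and isn't established for other pairs, other bacteriocins or attached leaves. In detached tomato lesions, a workable treatment is two days at 32.5% humidity, then misting and two days at 100%. Expect a roughly tenfold bacteriocin-dependent shift toward the producer, though whether lesions need drying or just time isn't established.

Without drying, purified protein still inhibits sensitive strains, and a producer lacking immunity inhibits itself in calcium-supplemented broth. The usual methods remain right for testing sensitivity to purified protein, measuring transcript induction with mitomycin C, or harvesting colicins released by SOS-induced lysis.

To skip drying or work in another system, run your usual treatment alongside the steps above, using both mixtures. This shows whether drying helps, but not why. If nothing gives suppression, confirm target sensitivity and look for the protein in cells and cell-free washes. If an undried treatment gives suppression, use that treatment. If suppression appears only after drying, adopt drying and regrowth.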